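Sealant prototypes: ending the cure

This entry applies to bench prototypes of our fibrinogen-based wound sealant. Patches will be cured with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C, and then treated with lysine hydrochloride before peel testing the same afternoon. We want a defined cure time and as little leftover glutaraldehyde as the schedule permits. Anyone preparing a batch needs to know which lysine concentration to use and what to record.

The yellow-brown color from lysine and glutaraldehyde does not keep forming faster as more lysine hydrochloride is added, because the accompanying salt slows it. In our cure solution without protein, it appears soonest at around 50 mM, and 200 mM is outpaced even by 20 mM.

1. Bring the lysine stock to pH 7.0 and dose to 50 mM. This colors faster than the higher doses. Reserve 100–200 mM for jobs that need only the final color, can wait a day and are unharmed by further cross-linking.

2. Hold for 30 minutes at 25 °C and log the batch as partly quenched. Going by solution color, around a quarter of the glutaraldehyde is still left, so this step does not make a patch aldehyde-free or safe for cells.

3. Add the hold to the logged cure time, since cross-linking can continue during it and is quicker at 25 °C than in the cold. Then try a wash.

4. Reselect the dose if the buffer, pH, temperature or glutaraldehyde level changes, because the order above may not carry over. Make clear, protein-free mixtures of the new formulation spanning 20–200 mM. Include 50 mM with 150 mM NaCl to see what the top dose's salt load does without its extra lysine.

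5. Read those mixtures at 437 nm throughout the first hour, subtract the baseline, and divide by the 24-hour value on which the high doses converge, assumed to be full conversion. Adopt the dose that is furthest along within the time the patch can stand. Final color alone would hide a slow start.

6. Measure free glutaraldehyde whenever the residue is critical, as it is for tissue contact. Slower coloring might not mean slower aldehyde capture. Quench matched-pH samples with 50 and 200 mM and test both at the usual stopping time, using an assay that tolerates lysine and does not depend on this color. If 200 mM leaves more, the excess is hurting.

For today's peel tests, make up the quench at 50 mM.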